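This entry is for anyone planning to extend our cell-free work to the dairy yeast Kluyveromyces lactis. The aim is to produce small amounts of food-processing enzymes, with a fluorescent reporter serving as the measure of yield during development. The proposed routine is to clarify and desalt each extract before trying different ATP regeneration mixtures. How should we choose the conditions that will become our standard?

A quick screen in desalted extract alone could reject a good energy source. In crude Pichia lysate making green fluorescent protein, fructose-1,6-bisphosphate (FBP) roughly doubles the yield obtained with creatine phosphate and creatine kinase, yet creatine phosphate is expected to win in filtered lysate. For Kluyveromyces, that is a reason to check both preparations.

1. Split one clarified extract and desalt only half. Sharing a batch keeps variation between cultures out of the comparison.
2. Adjust the halves to equal concentration, because columns can dilute the extract.
3. Test FBP and creatine phosphate with its kinase separately in each half, at a few magnesium levels, since the best level may differ between pairings.
4. Leave out NAD, cyclic AMP and phosphate. NAD reduces yield in crude Pichia lysate, and the other two offer no detectable improvement there.
5. Use one plate, one reporter, triplicate wells and no-template controls, so that readings are comparable and background can be subtracted.
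6. Adopt the highest-yielding pairing of extract and energy source as the laboratory standard.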